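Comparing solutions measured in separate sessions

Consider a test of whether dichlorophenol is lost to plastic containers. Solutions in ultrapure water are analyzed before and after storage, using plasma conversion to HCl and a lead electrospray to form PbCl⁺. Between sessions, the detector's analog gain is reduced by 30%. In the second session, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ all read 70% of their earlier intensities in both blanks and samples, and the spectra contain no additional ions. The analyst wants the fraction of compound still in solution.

Ordinary normalization to the reagent ions is appropriate here. In each session, subtract the blank from the PbCl⁺ signal and divide by the total reagent intensity, counting hydrates. Divide the ratio after storage by the ratio before storage to obtain the fraction remaining. A fresh standard provides the routine check that the response is as expected.

Such ratios become unreliable when a sample matrix changes the identity of the reagent ions. With a chloride-selective metal like lead, phosphorus removes the original ions but creates PbH₂PO₄⁺, which probably also yields PbCl⁺. The denominator then omits active reagent, and the calculated chlorine comes out too high.

These solutions contain no such matrix, and the gain adjustment fully accounts for the lower readings, including those of the blanks. Gain acts after the ion chemistry is complete, so within the detector's linear range it changes analyte and reagent signals alike. Thus, if the net PbCl⁺ signal also stood at 70% of its earlier value, the correct conclusion would be that storage caused no measurable loss.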